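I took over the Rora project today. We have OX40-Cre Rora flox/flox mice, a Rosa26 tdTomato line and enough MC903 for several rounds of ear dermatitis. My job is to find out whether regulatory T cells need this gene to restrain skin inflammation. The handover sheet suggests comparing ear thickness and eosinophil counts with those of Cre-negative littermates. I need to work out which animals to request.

A quick littermate comparison could credit T cells with something keratinocytes did. This driver recombines extensively in healthy epidermis and hair follicles, so I must regard the intact mice as knockouts in both compartments. Above all, I need mutant T cells in a mouse whose skin has no Cre.

1. I will pass a single Cre copy through the mothers, since the male germline often recombines, and cross in tdTomato.
2. I will look at the reporter in ear sections from untreated Cre-positive mice. OX40 staining will not do, as recombined skin can be negative.
3. I will measure Rora deletion in sorted keratinocytes and T cells. The evidence covers only reporters and one floxed gene, so my allele could behave differently. If keratinocytes are spared, intact mice may suffice.
4. Otherwise, my animals become donors. Irradiated, congenically marked, Cre-negative hosts will get Cre-positive marrow that is either flox/flox or wild-type for Rora. I will wait eight to twelve weeks and confirm chimerism before applying MC903.
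5. Surviving host Tregs could hide a defect, in which case I will use Rag-deficient hosts. To rule out other marrow lineages, I will transfer purified T cells, in large numbers to limit lymphopenia-driven activation.
6. I will also put wild-type marrow into mutant and control hosts to test the epidermal contribution.

A T cell effect should track the donor, although this driver also hits activated conventional cells, so that alone will not single out Tregs. Tracking the host points to skin, as does spontaneous enlargement of skin-draining nodes with normal spleen and mesenteric nodes. Any spontaneous disease that persists on a Rag-deficient background does not require T cells.

When genotyping ear punches, I should expect deleted and floxed bands without a wild-type band. I will check sorted B cells and Cre-negative littermates before calling that inherited deletion.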